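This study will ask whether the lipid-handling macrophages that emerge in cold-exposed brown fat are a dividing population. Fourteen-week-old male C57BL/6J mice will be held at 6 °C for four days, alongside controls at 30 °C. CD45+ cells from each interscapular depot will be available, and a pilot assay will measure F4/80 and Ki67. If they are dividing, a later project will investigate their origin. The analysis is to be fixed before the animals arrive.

Immune proliferation transcripts in mouse brown fat after four days of cold lie mostly in dendritic cells, even as new macrophages accumulate. One cycling subset, the monocyte-derived dendritic cells, expresses the F4/80 gene Adgre1. The pilot assay therefore cannot, by itself, assign division to lipid-handling macrophages.

The primary analysis will use single-cell RNA sequencing of the CD45+ cells. Trem2 and Gpnmb will mark the population of interest, and Folr2 and Mrc1 will mark resident macrophages. Cd209a will mark monocyte-derived dendritic cells, and Naaa with high Irf8 will mark type 1 dendritic cells. We will then display Birc5, Mki67 and Adgre1 across these clusters, letting the proliferation transcripts determine which count as cycling.

For flow cytometry, we will try a CD64+ MerTK+ CD209a− macrophage subset and refine it as necessary. Its Ki67+ fraction will be checked against the full F4/80+ gate from the same animal, with a much lower subset value indicating inflation by other cells. Pilot values will carry the name "F4/80+ myeloid cells". Work on the origin of dividing macrophages will begin only after cycling cells have been shown to be macrophages.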